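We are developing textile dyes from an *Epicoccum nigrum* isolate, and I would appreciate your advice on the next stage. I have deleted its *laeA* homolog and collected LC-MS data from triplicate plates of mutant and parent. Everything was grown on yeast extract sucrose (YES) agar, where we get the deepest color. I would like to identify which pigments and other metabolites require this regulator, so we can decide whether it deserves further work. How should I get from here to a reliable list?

A list drawn straight from those files could label pigments as independent when they need LaeA under other conditions. In *Aspergillus niger*, YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86. Czapek yeast autolysate (CYA) agar reveals it and is the better single choice there, despite yielding slightly fewer compounds. Support comes from a single lineage, so your priority is to test contrasting media with your own strains.

1. Make CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar per liter.
2. Inoculate replicate CYA and fresh YES plates with each strain. Add liquid nitrate minimal medium if you have room, but keep the plates, since some compounds may form only on agar.
3. Incubate in the dark at 25 °C. Seven days is a starting point that your fungus may need adjusted.
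4. Extract three plugs from each plate with ethyl acetate, dichloromethane and methanol in a fume hood. Dry the extracts, redissolve them in methanol and run the LC-MS.
5. Compare strains within each medium, recording decreases, increases and peaks unique to the mutant.
6. Choose your working medium by where the parent makes the pigments and needs the regulator for them, even if the color is paler. This decision matters most. If an expected loss appears on neither agar, try a leaner one.
7. Confirm hits by complementation or a second deletion, since a point mutant may behave differently.
8. Measure culture pH, because losing LaeA can impair acidification and shift metabolites indirectly. If the strains differ, repeat at controlled pH.

Give each medium its own column in your final table. Enter unchanged peaks as "LaeA dispensable here" and compounds absent from both strains as "untested."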